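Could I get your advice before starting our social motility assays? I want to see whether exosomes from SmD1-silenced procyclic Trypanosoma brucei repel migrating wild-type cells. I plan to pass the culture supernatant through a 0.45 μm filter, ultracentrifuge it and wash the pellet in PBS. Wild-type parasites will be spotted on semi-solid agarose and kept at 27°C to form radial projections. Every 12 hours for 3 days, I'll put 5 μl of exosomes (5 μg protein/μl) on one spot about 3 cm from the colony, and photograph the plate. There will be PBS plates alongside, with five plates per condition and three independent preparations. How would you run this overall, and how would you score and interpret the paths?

One thing to consider is whether the deposit itself could turn the cells. Six applications put about 150 μg of protein on one spot, which might alter the surface film they swim in. However, the liquid soaks in, soluble protein disperses, and any residue should stay largely within a footprint a few millimetres across. To mimic repulsion, it would have to obstruct projections well outside that footprint, which is unlikely. An obstacle would stop them at its edge, whereas a repellent should turn them before contact. Your PBS plates cover repeated wetting and lid opening.

The other question is attribution, since the pellet will also contain serum particles and some debris from ailing cells. Washing removes most soluble carryover, but PBS alone cannot show that activity depends on silencing. I would add an identically processed pellet from uninduced cells, matched for starting cell number, and a protein-matched pellet from unconditioned medium.

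I would go ahead with those additions. Harvest before substantial cell death, use one batch of equally dried, level plates, and inoculate equal numbers of early procyclic cells, since late forms migrate poorly. Mark the target under each dish, apply drops without touching the agarose, and let them absorb before moving the plate. Start dosing as projections emerge, so that they reach the target area during treatment. From each photograph, measure the closest approach to the deposit's edge, the change in heading of approaching tips, and their extension rate relative to the opposite side of the colony, summarising by plate and preparation. Projections that bend or halt several millimetres or more short of the deposit, while crossing control spots and advancing normally elsewhere, would indicate repulsion by the exosome preparation. Stopping only on contact would be inconclusive, and slowing all round would suggest general inhibition.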